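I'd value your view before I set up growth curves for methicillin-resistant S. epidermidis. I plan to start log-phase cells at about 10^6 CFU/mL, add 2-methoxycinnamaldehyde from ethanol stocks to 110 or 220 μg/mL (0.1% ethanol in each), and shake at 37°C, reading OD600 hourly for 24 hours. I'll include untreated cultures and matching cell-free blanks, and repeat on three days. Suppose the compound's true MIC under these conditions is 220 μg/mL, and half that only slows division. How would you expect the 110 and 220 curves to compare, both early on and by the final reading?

Let's follow what goes into the flask. The ethanol ends up at 0.1%, whereas inhibiting staphylococci or making their membranes leaky generally takes a few percent. It is also equal at both doses, so it cannot explain a difference between them.

The aldehyde can react with broth components, oxidise or be reduced by cells. Could enough disappear for the 220 culture to escape? We have defined 220 as the MIC under these conditions, so those losses are already counted, although any at 110 would help that culture recover.

Finally, cells become turbidity, with the matching blanks removing the compound's colour. At 10^6 CFU/mL we start around or below the detection floor and need several doublings to see a clear rise.

We should therefore expect both curves to look flat and similar for the first few hours. The 110 curve will then rise later and more slowly than the untreated one, while 220 stays near baseline. By 24 hours, 110 should be well above 220 and may approach the untreated plateau, since slower division need not reduce final yield. The flat 220 curve shows inhibition, and we would need viable counts to say whether cells were killed.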